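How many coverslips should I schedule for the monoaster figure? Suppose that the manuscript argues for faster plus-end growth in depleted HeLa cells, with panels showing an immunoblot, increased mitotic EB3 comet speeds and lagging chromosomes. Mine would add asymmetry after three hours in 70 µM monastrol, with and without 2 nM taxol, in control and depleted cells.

Before counting, I notice that a shape is being offered as evidence about a rate. That misleads when opposite changes give one shape and nothing else separates them. Rescued asymmetry can follow loss of an assembly promoter, for unknown reasons, so alone it cannot establish that a brake was removed.

Here, though, the comet panel measures speed directly in mitotic cells. The claim rests on that measurement, and asymmetry is legitimate supporting evidence.

I'll schedule the ordinary design of four conditions, with duplicate coverslips, on three independent days, making 24 coverslips. Labs report mixed results with this assay, so I'll check in those repeats that the increase and rescue actually appear. If they do, I'll present them as consistent with the measured speeds.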